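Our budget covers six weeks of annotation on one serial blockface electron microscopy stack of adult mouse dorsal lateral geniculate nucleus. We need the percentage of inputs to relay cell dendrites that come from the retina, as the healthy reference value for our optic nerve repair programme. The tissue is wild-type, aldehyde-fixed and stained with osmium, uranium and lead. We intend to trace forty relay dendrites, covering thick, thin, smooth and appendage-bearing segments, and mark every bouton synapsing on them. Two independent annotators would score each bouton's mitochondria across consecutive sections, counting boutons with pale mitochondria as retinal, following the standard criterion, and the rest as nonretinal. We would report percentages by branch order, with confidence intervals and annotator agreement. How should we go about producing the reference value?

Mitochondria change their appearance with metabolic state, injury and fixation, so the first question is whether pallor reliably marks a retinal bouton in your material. Your healthy, conventionally fixed tissue should show pale mitochondria in retinal terminals, but your count also requires that other boutons lack them. Annotator agreement cannot establish that, because both people would accept the same impostor.

Nothing in your protocol reveals whether such impostors exist. The evidence that they do comes from limited experimental findings in this tissue, where the dendritic terminals of interneurons, called F2 boutons, can have pale or ambiguous mitochondria and match retinal boutons in size. Laboratories differ on this, and the overcount is unquantified, so check it in your own stack. F2 boutons give themselves away by receiving synapses as well as making them.

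Trace your forty dendrites and use pallor as a first screen, with two precautions. Inspect every pale or ambiguous bouton for incoming synapses, and follow the remainder towards their parent processes, excluding any that receive synapses or arise from interneurons. Report putative retinal percentages by branch order, both with and without unresolved candidates. I am fairly confident in that range for this stack, although the correction may prove small.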